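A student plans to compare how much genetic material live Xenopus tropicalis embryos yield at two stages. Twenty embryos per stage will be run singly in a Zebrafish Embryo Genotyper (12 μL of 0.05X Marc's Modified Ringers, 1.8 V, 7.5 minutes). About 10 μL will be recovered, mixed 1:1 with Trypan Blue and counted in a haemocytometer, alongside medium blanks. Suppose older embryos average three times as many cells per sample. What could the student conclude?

I start with what gets counted: objects that still look like cells after shaking and staining. That tracks genetic material only if a similar share of the released DNA remains in recognisable cells at both stages.

The medium makes me doubt that. At 0.05X, Marc's Modified Ringers is only roughly 10 mOsm. An intact embryo tolerates it, but detached cells expose their permeable inner membranes and can swell and burst. Their DNA stays in the drop, usable for PCR but largely uncounted. Younger cells are larger and probably more fragile, so survival could plausibly differ enough to explain a threefold gap. Burst cells also release yolk platelets that can be mistaken for small cells, and medium blanks won't reveal either effect.

I also notice that a full haemocytometer grid holds only 0.45 μL of the original sample, so counts may be sparse, although twenty embryos per stage should help with that.

I would conclude only that older embryos gave about three times as many countable cell-like objects. They may yield more DNA, but these counts establish neither that nor the ratio. To find out, I would lyse the whole recovered sample without pelleting it and run qPCR for a single-copy nuclear locus against a genomic DNA standard.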